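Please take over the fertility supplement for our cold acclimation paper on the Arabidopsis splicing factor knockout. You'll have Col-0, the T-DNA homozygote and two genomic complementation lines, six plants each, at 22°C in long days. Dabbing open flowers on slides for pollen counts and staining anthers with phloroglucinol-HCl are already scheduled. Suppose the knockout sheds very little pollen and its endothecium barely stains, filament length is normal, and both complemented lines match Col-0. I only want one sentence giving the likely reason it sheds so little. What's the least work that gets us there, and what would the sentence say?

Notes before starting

The tempting explanation is that the endothecium lacks its lignified thickenings, so the drying anther cannot pull itself open. Two complemented lines tie the phenotype to the gene, which disposes of a stray insertion. Normal filaments argue against a general failure of late stamen maturation, and plants at 22°C have no cold injury to confuse matters. Six plants each is ample for a difference as large as plentiful versus hardly any pollen, even with a method as rough as dabbing.

What dabbing cannot tell me is how much pollen was there to release. A normal flower makes a couple of thousand grains or more. Releasing a twentieth as much of a full load, or making a twentieth as much to begin with, could leave the same count on the slide. Weak staining does not settle this, because a splicing factor could disturb anther development early enough to spoil both the pollen and the wall. Complementation would rescue either defect. If the locules are nearly empty, blaming their opening would give the wrong reason.

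Fortunately, the anthers are already going under the microscope. Grains are about 20 µm across and number in the hundreds per anther, so full and nearly empty locules should be easy to distinguish by focusing through the wall. I will take the scheduled anthers from newly open flowers, note whether they have split before adding reagent, and photograph their contents on those same slides, pressing the coverslip afterwards if the view is unclear. That adds minutes per plant and needs no new material.

If they are closed and full of plump grains, I will be reasonably confident in writing, "The knockout probably sheds little pollen because deficient lignified thickening of the endothecium impairs anther dehiscence, leaving pollen trapped inside." Should the grains be scarce or collapsed, the sentence will name defective pollen development, accompanied by reduced endothecial lignification. That look inside is the only work I am adding.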